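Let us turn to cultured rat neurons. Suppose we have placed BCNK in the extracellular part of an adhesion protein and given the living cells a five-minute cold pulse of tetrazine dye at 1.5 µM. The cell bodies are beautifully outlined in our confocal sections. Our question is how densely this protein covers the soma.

Build in a second count of the protein, one that does not depend on the reaction. A cytoplasmic eGFP fusion will do.

Why bother? Because the cell surface does not behave like a cuvette. Dye attaches quickly for a minute or two, then more than ten times more slowly, and a lovely outline may represent just one molecule in five. You will be tempted to push harder, but heat, time and concentration all pay back poorly, and concentrated dye may damage your neurons.

So calibrate. By fluorescence correlation spectroscopy, with the settings you use for imaging, find the count rate per molecule for eGFP and for dye dequenched by thirty minutes with 500-fold excess BCNK. In each channel, divide mean photon counts from the same membrane pixels by dwell time and by that brightness. Divide the eGFP result by 0.8, since some copies are dark. This is your protein number. Dye number over protein number is efficiency, and protein number over πw₀z₀, using the lateral and axial focal radii, is density at the soma's equator.

Not every group sees such low yields, and neurons may differ, so let your own ratio decide.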